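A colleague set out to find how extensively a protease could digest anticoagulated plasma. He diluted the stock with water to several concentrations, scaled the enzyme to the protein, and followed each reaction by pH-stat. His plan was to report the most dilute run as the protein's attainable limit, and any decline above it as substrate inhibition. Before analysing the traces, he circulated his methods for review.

The design supports neither conclusion yet. Adding water leaves the ratio of small plasma solutes to enzyme unchanged. With Alcalase and citrated bovine plasma, dialysable material can cost roughly a third of measured hydrolysis at low loading and up to half at high loading. Even agreement between dilute runs would prove little, since both could be suppressed. Evidence beyond that system is lacking, so he should test his own.

He should reserve untreated stock and dialyse the remainder in the cold, using a cutoff around 14 kDa, until the bath's conductivity remains close to that of fresh distilled water. He must then reassay protein and base all dilutions and enzyme additions on that figure. Both preparations should be digested at the bottom and top of his range, at least.

Higher hydrolysis after dialysis, confirmed by a free amino group assay, would show that his proposed limit was too low. A decline found only in untreated plasma should not be called substrate inhibition. His original runs remain relevant to any process using untreated plasma.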